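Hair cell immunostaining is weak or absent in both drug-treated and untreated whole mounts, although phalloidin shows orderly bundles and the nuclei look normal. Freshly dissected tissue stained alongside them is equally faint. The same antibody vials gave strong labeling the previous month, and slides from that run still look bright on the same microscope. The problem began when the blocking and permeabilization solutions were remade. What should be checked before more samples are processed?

Check the detergent first, because the Triton was probably omitted or overdiluted. Phalloidin and nuclear dyes can enter fixed tissue that antibodies barely penetrate. Remake both solutions with 0.3% Triton X-100, which is 300 µL of 10% stock per 10 mL, and mix thoroughly.

Next, check the serum, since goat serum will soak up an anti-goat secondary. Use 5% serum from the secondary's host species, and confirm that the PBS is 1x and about pH 7.4.

Stain spare pieces with the suspect solutions and with fresh or borrowed ones. Recovery confirms a solution fault. If both stay faint, try another secondary, then another primary aliquot, and review the fixation time.

Keep the faint samples, as they can often be permeabilized again and restained.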